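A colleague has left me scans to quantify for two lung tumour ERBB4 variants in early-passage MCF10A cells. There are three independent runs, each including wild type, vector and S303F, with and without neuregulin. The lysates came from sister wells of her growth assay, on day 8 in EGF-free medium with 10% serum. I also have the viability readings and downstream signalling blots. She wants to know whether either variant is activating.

First I want to know what the cells were doing at lysis. Overnight serum starvation followed by a few minutes of ligand can leave an activating variant indistinguishable from wild type, and a match would then call for new cultures. These cells had already spent eight days under the growth assay's deprivation. That concern doesn't apply, so I'll quantify the scans as usual.

1. I'll check that the bands are unsaturated, loading is even and ERBB4 is expressed in the wild-type and variant lines. The vector lanes will show the endogenous signal.
2. After subtracting background, I'll divide phospho-ERBB4 by total ERBB4 for each lane.
3. I'll divide that value by wild type's from the same run, keeping the neuregulin and ligand-free conditions separate. Total receptor relative to loading gets its own plot, since it can shift during culture.
4. I'll confirm that S303F rises above wild type in each run. Wherever it doesn't, a flat result for her variants tells me nothing.
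5. I'll look through the available blots of phosphorylated EGFR, ERBB2, ERBB3, AKT and ERK for supporting changes.
6. For growth, I'll divide day 8 viability by day 0 viability and normalise to wild type in the same medium. Beating vector isn't enough, because normal ERBB4 also supports growth with neuregulin.
7. I'll call a variant activating if its phosphorylation is reproducibly higher than wild type's, with more confidence if growth agrees. No fold-change cutoff is established, so I'll display all three runs.

If either variant matches wild type while S303F works, I'll report no activation detected in MCF10A under these conditions and suggest IL3-deprived Ba/F3 cells, since variants often score in just one model. Her existing scans are suitable for today's job, and I can start the densitometry now.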